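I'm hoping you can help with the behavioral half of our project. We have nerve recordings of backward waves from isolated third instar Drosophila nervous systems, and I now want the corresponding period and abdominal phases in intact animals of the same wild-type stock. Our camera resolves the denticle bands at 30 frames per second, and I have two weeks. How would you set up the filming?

Build the experiment around a continuous thoracic constriction. Free larvae rarely string together more than two backward waves, and a tap wears off quickly, whereas a floss tie evokes 3–10 per bout.

1. Rinse and blot each larva. Loop one filament of dental floss around its thorax, tighten to a visible indentation without cutting, trim, and leave it attached. Use your first day to establish a workable tension, as the success rate is unknown.
2. Put the animal on thin 0.8% agarose, invert the dish, wait 30 seconds, and record for 1–2 minutes.
3. Retain straight bouts with three or more waves, watching for left-right asymmetry.
4. Measure A1–A7 lengths and compute multitaper coherence with A7 at its dominant frequency f. The period is 1/f.
5. Where coherence is significant, divide unwrapped phase in degrees by 360f and regress on segment number. The slope's magnitude is the intersegmental delay.

Abdominal phases should be close to those of isolated preparations. Support for that is limited, so check against your own recordings, in fractions of a cycle. Describe the crawling as constriction-induced, and exclude thoracic movement.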